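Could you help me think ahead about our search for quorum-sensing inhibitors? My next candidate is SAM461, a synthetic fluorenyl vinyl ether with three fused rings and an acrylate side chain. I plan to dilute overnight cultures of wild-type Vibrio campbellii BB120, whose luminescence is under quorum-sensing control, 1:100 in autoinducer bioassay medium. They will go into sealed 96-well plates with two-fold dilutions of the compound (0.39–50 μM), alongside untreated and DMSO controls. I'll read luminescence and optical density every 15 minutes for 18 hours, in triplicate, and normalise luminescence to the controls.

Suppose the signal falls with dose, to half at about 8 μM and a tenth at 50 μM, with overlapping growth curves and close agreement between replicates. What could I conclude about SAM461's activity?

Let's ask what else each ingredient does to light output. DMSO has its own control, and the seal limits oxygen similarly in equally grown wells, so neither should give us this dose response. The compound could absorb light, but a simple fluorene absorbs mainly in the ultraviolet and is unlikely to block 90% of blue-green emission at 50 μM.

Its shape is more troubling. Luciferase binds reduced flavin, which also has three fused rings and a side chain, alongside a greasy aldehyde. SAM461 could plausibly occupy that site, and its acrylate might react with thiols in luciferase or the aldehyde-supplying enzymes. Micromolar inhibition there would explain our entire effect. Since growth doesn't require light, we would still see overlapping growth curves.

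So we could conclude that SAM461 halves luminescence at about 8 μM without impairing growth, but not that it inhibits quorum sensing. Direct inhibition of the light reaction is at least as plausible. We should repeat the titration in a strain expressing lux independently of quorum sensing, and add the compound to already bright BB120. Similar potency in that strain, or dimming within a minute or two, would implicate the light chemistry. Sparing that strain while altering other quorum-controlled outputs would support quorum-sensing inhibition.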